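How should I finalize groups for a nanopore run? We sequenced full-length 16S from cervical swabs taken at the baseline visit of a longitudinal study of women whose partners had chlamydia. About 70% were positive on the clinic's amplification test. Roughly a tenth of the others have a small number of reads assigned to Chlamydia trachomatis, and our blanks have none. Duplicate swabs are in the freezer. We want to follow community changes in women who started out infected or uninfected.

Most people would blame barcode misassignment and raise the read threshold, since the clinical test detects far fewer organisms than sequencing needs. But that advantage applies only to material in the diagnostic tube. Another swab can collect organisms that the first missed, whichever sequencer you use.

Calculate the expected infected share of negatives as p(1−Se)/[p(1−Se)+(1−p)Sp], using prevalence p, clinical sensitivity Se and specificity Sp. With your prevalence and near-perfect specificity, sensitivities from 98% down to 90% give about 4% to 19%. Missed infections could therefore explain your whole tenth.

Extract those women's duplicate swabs separately and run species-specific qPCR in replicate. Move confirmed women into the baseline infected group, and repeat the analysis with the clinic's labels to see what changes. Test-positive women stay positive even without reads.

I would expect most to confirm, although the supporting evidence is sparse. Check by running blanks and women negative on both assays alongside them, since similar positivity there would undermine confirmation. Also see whether the reads track high-burden samples processed nearby, which would favor contamination.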